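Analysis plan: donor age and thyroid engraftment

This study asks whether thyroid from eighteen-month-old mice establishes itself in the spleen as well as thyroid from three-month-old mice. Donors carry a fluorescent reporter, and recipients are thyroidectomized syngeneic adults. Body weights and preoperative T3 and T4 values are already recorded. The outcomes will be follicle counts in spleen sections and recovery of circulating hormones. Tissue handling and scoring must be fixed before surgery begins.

Fragment width is the main variable to control, because overcutting could erase the grafts in both age groups. Mincing to within oxygen diffusion distance looks prudent, yet 0.2 mm fragments are usually lost where 0.5–0.7 mm fragments survive. Circulation returns in roughly two days at this site, which probably leaves mechanical injury as the larger threat. We will therefore use the largest safely injectable pieces.

1. We will first run a pilot comparing 0.5 and 0.7 mm at equal mass, recording bleeding and four-week survival. Findings across laboratories are mixed, the effects of size and needle gauge have not been separated, and 0.7 mm is only a practical ceiling.
2. Seven days before grafting, we will position each spleen beneath the skin with its vessels preserved.
3. We will cut each lobe roughly into thirds, trim to 0.7 mm, and record widths to verify that the age groups match.
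4. Each recipient will get 1.5 mg, approximately four to eight pieces, in 75–100 µL of 0.75% hyaluronic acid. Neither this carrier nor spleen repositioning is known to be essential.
5. We will inject through 20G. Operators must not trim to fit its roughly 0.6 mm bore, since the pieces compress. If pilot mice bleed, both groups will receive 0.5 mm pieces through 23G.
6. At four weeks, when recovery is expected, we will measure T3 and T4 and remove the spleen. A subsequent hormone decline will confirm graft function.
7. We will section each spleen serially and locate grafts by fluorescence. A blinded reader will count follicles every 50–75 µm and score colloid, epithelial integrity, and necrosis.
8. We will report age differences with confidence intervals, accounting for shared donors. Because counts fall initially and climb between weeks two and eight, only matching time points will be compared.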